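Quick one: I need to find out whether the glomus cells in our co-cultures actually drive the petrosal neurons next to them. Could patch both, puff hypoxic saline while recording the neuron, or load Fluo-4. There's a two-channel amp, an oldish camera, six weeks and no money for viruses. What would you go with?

I'd patch both. Stimulating one glomus cell tests the connection directly, whereas hypoxia could act on the neuron itself, and Fluo-4 on an old camera may miss subthreshold responses.

1. Spend the first two weeks recording neurons touching glomus clusters while applying hypoxic saline, to learn which arrangements and culture ages respond. Use bicarbonate buffer at about 35 °C, gas-tight tubing and a normoxic puff as a mechanical control.

2. Use the next three for pairs. Find a responsive neuron, then patch an adjacent glomus cell, ideally with amphotericin perforation to preserve release. Step from −60 to 0 mV for 50 to 500 ms every 20 to 30 seconds, holding the neuron at −60 mV, and average about ten trials. Try trains before calling a pair unconnected.

3. In connected pairs, look for reversible block with 50 to 100 µM suramin plus 100 µM hexamethonium, covering P2X and nicotinic receptors. A hyperpolarising step checks for electrical coupling. Keep the last week for repeats.

One glomus cell may release too little to detect, so silent pairs aren't decisive. If you have no connections by week four, compare hypoxic responses in neurons beside clusters with those in isolated neurons, with and without blockers. That would still support chemical drive from the cluster.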